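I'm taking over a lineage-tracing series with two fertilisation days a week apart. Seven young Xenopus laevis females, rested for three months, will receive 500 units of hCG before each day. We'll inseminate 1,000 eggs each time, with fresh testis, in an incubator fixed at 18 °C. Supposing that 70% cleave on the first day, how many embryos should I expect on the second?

A change in room temperature between weeks is the usual worry, but the incubator takes care of that.

The real assumption would be in carrying a success rate from a source's first use to its next. A source can deliver just as many items while fewer of them perform, so the number and the rate need separate forecasts. Logic alone won't tell me which changes.

For these frogs I have to go by what is known. The ovary holds oocytes at all stages, and a second induction after seven days brings about as many eggs as the first. Fertilisability is the likelier casualty, though nobody knows why. Promising another 700 embryos would probably leave the tracing short.

I'll plan on 0.65 × 70%, or about 45%, which gives roughly 450 embryos. I trust that less than the egg forecast, since the true decline may be milder and applying it to a starting rate this high is an extrapolation. To reach 700, I'll inseminate about 1,550 eggs, keep each female's dishes separate, and score cleavage early enough to top up.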